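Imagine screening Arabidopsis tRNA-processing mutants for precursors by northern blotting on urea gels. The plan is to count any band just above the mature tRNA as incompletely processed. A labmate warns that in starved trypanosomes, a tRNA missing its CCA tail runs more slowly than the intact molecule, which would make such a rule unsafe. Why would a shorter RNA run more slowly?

Mobility depends on shape and charge as well as length. In starved, insect-stage Trypanosoma brucei, tailless tRNA-Thr runs above the intact form on 8% polyacrylamide with 7 M urea, despite being three nucleotides shorter. The best bet is that tail removal itself is responsible, since nucleoside modifications are similar in fed and starved cells. The two forms may keep different folds in urea, or, less likely, the tailless one carries an adduct or a chemically altered end.

It follows that a slightly higher band need not be longer, and the order in Arabidopsis has to be checked. A precursor has extra sequence, so probe for leaders and trailers. Charged tRNA carries an amino acid, so see whether mild alkali removes the band. Intact tRNA ends in CCA, so run deacylated RNA with and without adapter ligation on a splint requiring that end. With a body probe, the band that shifts has the tail. If the outcome is unclear, check ligation efficiency and sequence the excised bands.

Score an upper band as a precursor only when it shows leader or trailer sequence.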